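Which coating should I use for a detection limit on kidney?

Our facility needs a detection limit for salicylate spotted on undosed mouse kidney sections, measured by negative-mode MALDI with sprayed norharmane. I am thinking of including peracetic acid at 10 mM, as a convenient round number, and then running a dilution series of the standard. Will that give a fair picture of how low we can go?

No, it will undersell your sensitivity. On mouse kidney, 10 mM peracetic acid costs you at least half the salicylate signal you would get with no additive. At 5 mM you can instead expect about 1.5 to 3 times the plain signal. Dropping tenfold to 1 mM would miss that, since so little has hardly any effect.

Settle the coating first. Dry matching droplets of 1 mM salicylate on neighboring sections. Spray fresh 10 mg/mL norharmane in 70% acetonitrile with 0.1% trifluoroacetic acid, with and without 5 mM additive, ideally three times each. Compare unnormalized intensities at m/z 137.02. Should the improvement fail to exceed the scatter, verify the stock strength and test 2, 3.5 and 7 mM, falling back on plain matrix if nothing wins.

Then run replicate blanks and low standards under the chosen coating. Estimate the limit as 3.3 times the blank standard deviation divided by the calibration slope, since noise matters as well as signal. Write 5 mM into your draft protocol and confirm it before calibrating.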